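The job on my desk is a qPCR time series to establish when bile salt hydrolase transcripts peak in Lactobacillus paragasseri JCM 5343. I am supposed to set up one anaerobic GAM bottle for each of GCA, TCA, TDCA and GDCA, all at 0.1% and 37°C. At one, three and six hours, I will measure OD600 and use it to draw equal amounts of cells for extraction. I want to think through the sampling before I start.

Everything here depends on a trustworthy OD600 and a culture that I can pipette. With 0.1% GDCA, GAM seems to turn solid little by little, although this has not been rigorously documented. An easy first sample would therefore tell me little about the last, and poor late recovery could distort the apparent peak.

Before using any extraction kits, I will prepare paired sterile and inoculated tubes containing no salt, 0.05% GDCA, 0.1% GDCA, or one of the other salts at 0.1%. They will get my assay's cell density, atmosphere and temperature, and an hourly tilt through hour six. I will also look for precipitate, which would make me overestimate the cells.

This strain can be followed for six hours with 0.05% GDCA and the other three at 0.1%. My figure would have to state those doses, because weaker induction might just reflect less GDCA. MRS agar could tell me whether higher doses permit growth, but cannot replace a time series.

I will therefore schedule 0.05%, restore 0.1% only if it flows throughout, and reduce the dose further if both thicken.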